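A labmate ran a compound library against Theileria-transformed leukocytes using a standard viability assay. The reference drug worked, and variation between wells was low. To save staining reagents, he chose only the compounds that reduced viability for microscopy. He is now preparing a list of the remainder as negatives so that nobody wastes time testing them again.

That list could bury compounds that reduce the parasite as well as buparvaquone does, because host cells can flourish for days with a much smaller parasite load. Imaging only the viability hits can remove false positives, but it recovers no false negatives.

He should stain for parasite nuclei across the whole library and count them per host cell. Hits are compounds for which 1 − (treated count / vehicle count) exceeds control variation, whatever happens to the leukocytes. Until then, each supposed negative should be marked "antiparasitic activity not determined."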